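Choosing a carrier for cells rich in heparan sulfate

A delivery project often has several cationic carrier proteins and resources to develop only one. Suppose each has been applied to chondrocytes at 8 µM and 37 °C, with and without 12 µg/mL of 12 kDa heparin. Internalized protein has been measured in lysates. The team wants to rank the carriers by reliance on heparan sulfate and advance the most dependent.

Ranking by percentage inhibition could discard the best candidate. Long heparin chains can cluster excess protein into large complexes, raising uptake severalfold, apparently by endocytosis. A strongly dependent carrier may then score below zero.

For each candidate, compare R, the protein-to-chain molar ratio, with n, the chain's binding capacity. Chain molarity in µM is µg/mL divided by kDa, so here R = 8. Calorimetry gives n, or 55 divided by protein charge approximates it. A +14 carrier has n near 4, and reaching the competition range, R ≤ n/3, takes about 72 µg/mL.

Arithmetic cannot correct the existing scores, because protein excess also permits inhibition and laboratories differ in what they find. Each carrier needs a dose series extending from R well above n to below n/3.

An increase is attributed to aggregates when dynamic light scattering detects particles, heparin inhibits at 4 °C relative to a cold control, and a 20-sugar fragment gives no enhancement. The final ranking should rest on inhibition in heparin excess, confirmed by heparinase digestion.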